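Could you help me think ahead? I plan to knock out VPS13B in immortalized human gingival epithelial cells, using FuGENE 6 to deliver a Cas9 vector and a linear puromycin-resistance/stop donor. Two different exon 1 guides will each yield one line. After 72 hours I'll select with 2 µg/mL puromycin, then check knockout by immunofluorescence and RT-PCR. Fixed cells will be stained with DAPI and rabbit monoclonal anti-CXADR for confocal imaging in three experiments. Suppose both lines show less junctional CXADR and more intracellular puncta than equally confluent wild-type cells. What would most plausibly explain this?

The natural reading is that losing VPS13B disrupts CXADR trafficking. VPS13B is a Golgi-associated lipid transfer protein that supports membrane traffic, so impaired delivery or recycling would leave less CXADR at junctions and more in vesicles.

Could an off-target cut, stray donor insertion or quirk of a selected line produce this instead? In one line it could, but two lines made with different guides are unlikely to share the same accident. Equal confluence also makes differences in cell contact a poor explanation.

With knockout confirmed, defective CXADR trafficking caused by VPS13B loss is the most plausible explanation. The puncta are probably endosomes or lysosomes, which EEA1 and LAMP1 co-staining would help distinguish.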